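Six hours after the trafficking protein dynamin is blocked in a fly larva's gut, the cells are crowded with fat droplets that they cannot export. After a day the droplets have dwindled, possibly because uptake fails too. Whenever tissue keeps changing after treatment, a late observation can hide what the treatment first did.

Consider a worked case from vascular research.

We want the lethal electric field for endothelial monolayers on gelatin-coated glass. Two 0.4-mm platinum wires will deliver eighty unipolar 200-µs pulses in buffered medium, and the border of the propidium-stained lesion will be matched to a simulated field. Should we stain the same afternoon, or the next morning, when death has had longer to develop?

Overnight staining leaves living material many unobserved hours in which to undo an injury. The pulses correspond to the dynamin block, and the lesion to the droplets, although what erases it is different: dead cells may detach and survivors move in. Because the field rises towards each wire, a retreating border makes cells seem more resistant. Shrinkage from 0.5 to 0.4 mm would add about 25% to the threshold.

Such shrinkage can occur in carcinoma monolayers, but laboratories disagree, and in endothelium it is only a suspicion. Choose the afternoon, 2–4 hours after pulsing, when temporarily opened membranes should have resealed. Check by staining separate cultures at intervals up to 24 hours, and adopt the time of the largest lesion after resealing.

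The wires need separate attention. Pulses of about 100 µs or longer can coat a thin cathode with bubbles, distorting the field unpredictably. Start with a 1.2-mm cathode and 0.5-mm anode, simulate that geometry, watch for gas, and measure the border at the anode.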